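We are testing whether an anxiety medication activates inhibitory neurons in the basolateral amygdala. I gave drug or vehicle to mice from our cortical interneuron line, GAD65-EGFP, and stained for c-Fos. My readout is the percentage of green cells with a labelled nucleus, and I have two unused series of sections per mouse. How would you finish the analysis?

That percentage could credit interneurons with a response occurring in principal neurons. These seem to make up about a third of this line's green cells in the basolateral amygdala, despite its cortical selectivity. The estimate is provisional, so measure your own.

Stain your unused sections for c-Fos together with CaMKII and an inhibitory marker. In each treatment group, determine what fraction of green cells carries CaMKII, ideally checking with Slc17a7 and Gad1 probes. Then score c-Fos separately in confirmed interneurons, principal neurons and unresolved cells. Base your claim on the confirmed interneurons.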